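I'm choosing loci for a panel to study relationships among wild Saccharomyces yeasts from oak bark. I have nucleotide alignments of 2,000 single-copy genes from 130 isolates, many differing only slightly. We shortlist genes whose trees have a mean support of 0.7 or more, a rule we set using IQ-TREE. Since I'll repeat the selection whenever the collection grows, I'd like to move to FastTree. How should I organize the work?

Keep IQ-TREE, in fast mode, for the shortlist, and move only after checking that FastTree picks the same genes.

Your rule belongs to the program you set it with. In nucleotide trees crowded with close relatives, FastTree can return far higher mean support than IQ-TREE's SH-aLRT, enough to turn a pass rate of about half into about ninety percent. That behavior is known from bacterial core genes, in Stenotrophomonas and its relatives. Your yeasts may behave differently, but the risk is a shortlist that excludes hardly anything.

Start by running each alignment with `iqtree -s locus.fasta -m MFP -fast -alrt 1000`. This chooses a model with ModelFinder, performs a quick search and calculates SH-aLRT supports. Add up each tree's internal branch supports, divide by the number of values, and divide again by 100. Shortlist the genes scoring at least 0.7, which is a practical threshold and not a known optimum.

Next, work out the fraction shortlisted and record it with the program and threshold every time the collection grows. A fraction close to one tells you that the step is contributing little. Don't chase a small fraction for its own sake, because fewer genes need not give a better phylogeny.

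To find out whether you can switch, draw 50 genes at random and analyze them in FastTree too. Its supports already run from 0 to 1. Plot the two sets of means against each other and mark 0.7 on both axes, so that you can see both the decisions and the ordering.

If the programs pass and fail the same genes, adopt FastTree with your present rule. If they order the genes alike but at different levels, try moving FastTree's threshold to match IQ-TREE's choices. That is only a first thing to try, so test it on genes outside the sample before relying on it. If the ordering differs substantially, no threshold can recover your shortlist, and you should continue with IQ-TREE.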